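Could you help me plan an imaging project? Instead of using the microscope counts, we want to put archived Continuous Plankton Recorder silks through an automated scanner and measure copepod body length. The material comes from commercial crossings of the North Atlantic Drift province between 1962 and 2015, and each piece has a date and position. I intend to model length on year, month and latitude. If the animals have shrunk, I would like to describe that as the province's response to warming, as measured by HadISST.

Your scanner is new, but its measurements inherit the ships' positions. In this province, the temperature trend at recorder locations departs from the provincial trend, even with month and latitude accounted for. The gap can equal or exceed the entire warming signal of about 0.01–0.02°C per year, so your copepods may come from water that shows no warming.

You can settle the interpretation before scanning anything. List the silks you will measure, and extract the HadISST value for each one's 1° cell and month. Make a second table containing every cell and month in the province for 1962–2015. Fit each table with Normal errors:

temperature = month effect + a × (latitude − mean latitude) + b × (year − 1962)

Set the two estimates of b side by side with their 95% intervals. A constant difference in temperature is irrelevant, because it leaves a trend unchanged.

Agreement would let you use the provincial rate, but expect the slopes to differ. That would not prove your length trend biased. The cautious course is then to present it as size change in the scanned samples, alongside their own temperature slope, with no province-wide claim.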